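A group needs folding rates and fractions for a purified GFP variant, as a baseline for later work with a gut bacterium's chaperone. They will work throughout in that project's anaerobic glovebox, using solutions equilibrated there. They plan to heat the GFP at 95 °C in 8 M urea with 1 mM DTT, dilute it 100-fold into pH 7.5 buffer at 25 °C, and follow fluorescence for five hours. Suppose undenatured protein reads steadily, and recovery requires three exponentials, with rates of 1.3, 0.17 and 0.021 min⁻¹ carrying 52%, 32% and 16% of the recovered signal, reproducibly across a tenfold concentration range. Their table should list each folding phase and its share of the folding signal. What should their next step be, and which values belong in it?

The protein is purified and already fluorescent, so its chromophore formed before the experiment began. Refolding assays rely on that chromophore surviving denaturation, going dark when exposed to solvent and lighting up again when the barrel closes around it. The unusual feature here is the lack of oxygen, so the question is whether any step in that recovery needs it.

The slowest rate, 0.021 per minute, has a half-time of about 33 minutes, which looks temptingly like chromophore maturation. But maturation requires oxygen, and these solutions are equilibrated in an anaerobic box. Heat and urea with 1 mM DTT should leave a mature chromophore largely intact. Even if some were chemically reduced, it should stay dark without an oxidant, lowering the yield without adding a rising phase. There is therefore no good reason to discard the slow component as oxidation. Proline isomerisation or escape from a misfolded intermediate could plausibly take that long, and both belong to folding.

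Aggregation could also distort recovery, but then the rates or shares should change over a tenfold concentration range, and they do not. Instrument drift and photobleaching are unlikely given the steady undenatured sample. The remaining 80 mM urea is too little to be a serious concern. The fastest phase has a half-time of about 32 seconds, which prompt manual mixing can capture, while five hours covers about nine half-times of the slowest. The rates are also roughly eightfold apart, so three reproducible components are credible.

Their next step is to fill in the table with all three phases as fitted: a fast phase at 1.3 min⁻¹ with 52%, an intermediate phase at 0.17 min⁻¹ with 32%, and a slow phase at 0.021 min⁻¹ with 16%. Nothing should be removed or renormalised. The caption should state that these are apparent rates and shares of recovered fluorescence under anaerobic conditions, since they do not give the fraction of all molecules that refolded. I am confident this is the right baseline for the chaperone work, though the molecular cause of each phase remains open.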